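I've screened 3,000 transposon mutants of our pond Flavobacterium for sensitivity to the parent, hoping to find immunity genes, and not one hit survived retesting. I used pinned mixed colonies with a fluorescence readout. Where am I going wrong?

Most likely, the mutants you want never made it into your library. A cell that loses an immunity gene is usually poisoned by its own toxin or its siblings before it forms a colony. Insertions that silence both toxin and immunity can survive, but these are a small target, and 3,000 mutants is well short of saturation.

The other possibilities are that the parent doesn't attack under your conditions, or that the readout misses killing. Uneven pinning, gliding and slow growth all change fluorescence, which probably explains your vanishing hits.

I would stop screening and work in this order:

1. Find candidates in the genome. Look for toxin genes followed by small open reading frames, especially near vgrG, PAAR and rhs genes. Use Bacteroidota models for type VI secretion, since proteobacterial searches can miss it.

2. Delete two or three candidate toxin and immunity pairs, removing each pair together. These strains should be viable and will usually be sensitive to the parent.

3. Test them by colony counts. Mix parent and marked target at 1:1 and 10:1, spot 5 µl at an OD600 of about 1 on well-dried rich and dilute agar, and plate selectively after 4 and 24 hours. Compare with a secretion-dead attacker, such as a tssC deletion. A reproducible drop of a log or more shows that your conditions work.

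4. Restore the immunity gene alone, since rescue is the evidence you need.

If nothing is killed, check expression of the locus and try other pond isolates as targets, since a strain can sometimes tolerate its own toxin even without the immunity gene. To assign any killing to one pair, use an attacker lacking its other antibacterial effectors. If there are no convincing candidates, compare dense Tn-seq libraries made in the parent and a secretion-dead background, grown as crowded lawns. Immunity genes needed against sibling attack should tolerate insertions only when secretion is off. Those for cytoplasmic toxins may be essential in both, so test them by co-expression with their toxins in E. coli.

Before pinning again, scatter a known sensitive strain across one plate and check that you can pick it out blind.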